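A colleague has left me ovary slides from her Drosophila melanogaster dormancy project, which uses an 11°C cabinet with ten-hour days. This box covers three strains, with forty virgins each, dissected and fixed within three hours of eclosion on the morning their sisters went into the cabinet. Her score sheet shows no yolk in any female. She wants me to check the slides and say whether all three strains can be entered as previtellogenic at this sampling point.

Could these zeros be hiding anything? They could if the females had spent about three weeks in the cabinet. By then, yolk made during the first fortnight has probably been resorbed, and more can appear by six to nine weeks with no warming. A zero from that period might reflect a brief low point, and I would want earlier and later samples from each strain before describing its arrest.

But these ovaries were fixed within three hours of eclosion, and the flies never entered the cold. There was no time to build up yolk and lose it. Newly eclosed females normally have none, so the zeros mean just what they appear to mean.

I'll do the ordinary check. I'll cover the labels, examine both ovaries of each female for any chamber at stage 8 or beyond, and write down the most advanced stage. If my reading agrees with hers, I'll enter 0 of 40 for each strain and tell her that all three were previtellogenic at collection. This box is enough to answer her question.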